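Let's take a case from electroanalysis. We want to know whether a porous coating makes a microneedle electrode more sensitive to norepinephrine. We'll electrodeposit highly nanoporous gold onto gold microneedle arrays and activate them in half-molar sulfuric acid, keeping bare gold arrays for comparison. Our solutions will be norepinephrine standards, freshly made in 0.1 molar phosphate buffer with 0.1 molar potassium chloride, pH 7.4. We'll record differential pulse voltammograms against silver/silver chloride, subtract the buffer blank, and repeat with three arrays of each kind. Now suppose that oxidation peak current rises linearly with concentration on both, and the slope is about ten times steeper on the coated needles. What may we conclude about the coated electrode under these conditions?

I first wonder whether diffusion allows a tenfold gain. With a diffusion coefficient of roughly 6 × 10⁻⁶ cm²/s, a 50 ms pulse samples about 10 µm of solution, so tiny pores empty quickly and current need not track total area. However, a monolayer of roughly 10⁻¹⁰ mol/cm² matches what that layer holds at 100 µM. Even modest adsorption on a greatly enlarged surface, together with faster electron transfer and a larger outer profile, could supply the gain. Adsorption sites could saturate, but the linear calibration shows that this is not limiting in the tested range.

Could something else supply the current? Ascorbate and urate can overlap the peak in body fluids, but these standards contain neither. Charging current will be larger on porous gold, but it is blank-subtracted and should not rise in proportion to norepinephrine. Neither explains a tenfold slope.

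I would conclude that the coated arrays are about ten times more sensitive to norepinephrine, in current per unit concentration, in this buffer, over this range and with these pulse settings. The detection limit also depends on blank noise, and performance in body fluids would be a separate question.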